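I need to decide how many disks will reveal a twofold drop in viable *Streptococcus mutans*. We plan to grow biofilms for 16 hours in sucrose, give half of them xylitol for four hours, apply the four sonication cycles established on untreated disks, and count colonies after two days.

Any replicate calculation assumes that a counted object means the same thing in both arms. When individuals stick together, each group scores once and the tally falls. RNA-loaded magnetic beads do this, staying single in salty detergent buffer but merging into fewer, larger particles in water.

My objects are colonies. If treated cells stay joined, I should expect apparent killing, which extra disks would only make more convincing.

And xylitol can make this biofilm resist sonication within four hours, apparently through a surface lectin that grips the matrix. So I'll first try 4, 8, 12 and 16 ten-second cycles, inspecting three fields per sample. Both arms will get the shortest routine that disperses treated disks, provided controls lose no viability. I'll calculate replicates from the variance under that routine.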